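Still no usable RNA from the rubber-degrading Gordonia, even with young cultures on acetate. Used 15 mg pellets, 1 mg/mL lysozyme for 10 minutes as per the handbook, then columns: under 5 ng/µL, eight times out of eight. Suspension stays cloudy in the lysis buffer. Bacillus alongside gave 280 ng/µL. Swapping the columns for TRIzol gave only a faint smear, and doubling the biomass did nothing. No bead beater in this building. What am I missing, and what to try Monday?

The missing step is almost certainly effective lysis. Gordonia, with its mycolic acid envelope, needs far more lysozyme and time than Bacillus, and TRIzol alone won't reliably break it either. That explains the cloudiness and why more biomass didn't help.

On Monday, resuspend about 10 mg of well-drained pellet in 100 µL of 40 mg/mL lysozyme and incubate for one hour at 37 °C. No detergent is needed. Add the kit's lysis buffer, run the columns and treat with DNase. Avoid TRIzol here, as it recovers RNA poorly from these digests. Expression may shift during digestion, so check small or brief responses against cells stabilized in RNAprotect at harvest.

If that fails, grind 50 to 100 mg of fresh pellet under liquid nitrogen in a prechilled mortar with a little baked fine sand or glass beads for about five minutes. Transfer the powder into 1 mL of TRIzol before it thaws, let any nitrogen evaporate before capping, and leave for five minutes. Add 200 µL of chloroform, shake and spin cold at 12,000 g for 15 minutes. Mix the aqueous phase with an equal volume of 70% ethanol, load your column, treat with DNase and elute in 30 µL.

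Without nitrogen, vortex the cells at full speed in TRIzol with about 0.3 mL of 0.1 mm zirconia or glass beads in a screw-cap tube, for six to ten 1 minute bursts with ice between.

Compare cells before and after disruption under the microscope, judging digests after adding lysis buffer. If most still look intact, digest or grind longer before spending another column.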